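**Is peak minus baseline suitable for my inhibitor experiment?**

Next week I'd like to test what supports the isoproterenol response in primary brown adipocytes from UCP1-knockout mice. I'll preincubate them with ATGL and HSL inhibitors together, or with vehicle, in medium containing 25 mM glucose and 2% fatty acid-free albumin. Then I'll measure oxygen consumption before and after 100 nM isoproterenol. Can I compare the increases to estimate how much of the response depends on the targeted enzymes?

**Best answer:** Yes. The pretreatment that causes trouble in these cells is the SERCA blocker thapsigargin. It pushes resting oxygen consumption up without bringing the stimulated peak down, so the increase looks inhibited merely because a bigger number is subtracted. That drug calls for injection during the run and calculations from before and after its addition.

You are blocking ATGL and HSL, for which ordinary pretreatment gives the right answer in this system. Lipase inhibition also reduces the response when applied after stimulation, so the effect does not depend on subtracting a pretreated baseline.

1. Put inhibitor and vehicle wells on the same plate, using equally differentiated cells and matching the solvent concentration. This keeps the treatment as the only intended difference.

2. Preincubate as planned and keep the inhibitors present during measurement, so that the lipases stay blocked when the stimulus arrives.

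3. Take several resting readings and average the stable ones just before injection. That is each well's baseline.

4. Inject isoproterenol and keep reading until the response has peaked. Use the same rule to select the peak in every well.

5. Subtract each well's baseline from its peak. Average the replicate wells, then calculate percentage inhibition as 100 × (1 − inhibitor response / vehicle response).

6. Repeat with independent cell preparations, and treat those as your biological replicates. Show the traces alongside the summary, as you would for any respirometry experiment.

Expect the combined block to remove most of the response. Go ahead with your preincubation design, and report the reduction as the share of the isoproterenol response that depends on ATGL and HSL activity.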